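Dear colleague,

Someone studying peptide fibrils by X-ray scattering would naturally assume that no peak at 4.8 Å means no β-sheets. Yet some fibrils lack that peak while infrared spectroscopy shows their sheets plainly. Oblique packing possibly removes the reflection. A signature established on one form of a thing need not appear in its other forms, and its absence is then easily overinterpreted. I thought of this on reading your plan.

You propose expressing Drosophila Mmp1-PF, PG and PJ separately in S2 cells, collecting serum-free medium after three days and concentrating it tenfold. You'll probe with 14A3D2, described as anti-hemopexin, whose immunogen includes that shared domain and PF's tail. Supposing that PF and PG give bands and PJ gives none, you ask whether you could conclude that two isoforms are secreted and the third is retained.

Your band is the signature, and PJ is the form that lacks it. The physics is quite different, but the mistaken inference would be the same. PJ is a secreted protein that 14A3D2 does not recognise, so you would be reporting retention on the strength of a lane that would be blank anyway.

Please translate your constructs and align each against the entire immunogen before trusting either isoform names or the antibody's description. You will find that PF and PG, along with PD, are one protein, so your two positives amount to a single case. The antibody also detects PC, which shares about 30 residues with PF just past the hemopexin domain. PJ lacks these, making them the probable epitope, though proof would take a deletion or peptide competition.

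Tag PF and PJ where processing won't remove the tag, and add an empty-vector control. Probe lysate and medium with 14A3D2 and an anti-tag antibody from another species, in separate fluorescence channels, and judge secretion from the tag.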